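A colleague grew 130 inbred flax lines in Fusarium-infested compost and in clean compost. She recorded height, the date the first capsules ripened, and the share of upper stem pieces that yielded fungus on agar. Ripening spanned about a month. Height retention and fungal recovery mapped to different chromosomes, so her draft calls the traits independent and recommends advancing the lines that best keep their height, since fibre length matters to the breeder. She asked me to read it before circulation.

The maps cannot support the word "independent". Traits with different detected loci still correlate if both follow development time, and a month's spread leaves ample room for that. In Arabidopsis with Verticillium, slow families can be both more stunted and less colonised, so the best-looking ones tend to hold more fungus. Flax may behave differently, and her own records can settle the direction.

I asked her to take D as days to ripening in clean compost, since infection can shift timing. H is mean infected height divided by mean control height, and C is fungal recovery, provided stems were sampled at a matched stage. The correlation expected through development is r(H,D) × r(C,D). If both terms were −0.5, it would be +0.25, and her selection would mildly favour fungal spread.

She should then subtract that product from the observed r(H,C), divide by √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap lines for an interval. A value near zero would mean timing could account for the association, without proving causation. Meanwhile, lines should advance on both scores.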